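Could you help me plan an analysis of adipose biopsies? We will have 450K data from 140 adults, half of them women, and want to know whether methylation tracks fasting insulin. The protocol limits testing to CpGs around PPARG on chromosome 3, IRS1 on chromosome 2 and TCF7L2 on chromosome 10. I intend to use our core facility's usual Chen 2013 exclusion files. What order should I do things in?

All three of your regions are autosomal, which settles a question those files would otherwise raise. Polymorphic-probe lists vary greatly in their X coverage, and Chen's has no X entries. If you were testing an X-linked gene, I would have you bring in a recent annotation and count its X probes first. Missing X entries have no effect on which probes are removed from chromosomes 2, 3 and 10, and including both sexes doesn't change that.

The ordinary sequence will do:

1. Check sample quality and identity, and remove probes with poor detection.
2. Normalize the arrays together.
3. Apply the facility's polymorphic and cross-reactive exclusions.
4. Extract the remaining CpGs within the boundaries set by your protocol.
5. Regress each CpG's M-value on log fasting insulin, adjusting for age, sex, batch and the other covariates you have specified.
6. Correct for the number of CpGs tested, and plot any hits to check for outliers or separate clusters.

Go ahead with the facility's files and test the three regions as planned.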